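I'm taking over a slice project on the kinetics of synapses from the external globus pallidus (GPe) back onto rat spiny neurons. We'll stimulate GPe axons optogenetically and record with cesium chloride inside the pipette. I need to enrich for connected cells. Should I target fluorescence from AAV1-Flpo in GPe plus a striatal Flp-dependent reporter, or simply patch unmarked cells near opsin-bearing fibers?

The standard concern is missing inputs that are probably distal, but the cesium internal already addresses that. My decision really turns on using a mobile tag between mutually connected structures. Such a tag can mark senders as well as receivers, and intuition awards the majority to whichever projection is bigger. That quietly assumes equal efficiency in both directions.

Following that intuition, I'd expect retrograde AAV1 to light up mostly GPe-projecting cells, and I'd abandon a potentially useful guide for my pipette. Yet at 7 × 10^12 vg/mL the labeled cells can apparently be largely recipients. No one knows why, and replication elsewhere is uneven.

I'll go with fluorescence, subject to an anatomical pilot. It needs three groups: the viral pair, 5% FluoroGold in GPe, and labeled GPe axons. After mu-opioid receptor staining, I'll compare each striosome with an equal area of matrix beside it. Retrograde cells should be evenly spread, and boutons about fivefold richer in matrix. If the reporter tracks FluoroGold, I'll drop it. If it swings strongly toward the boutons, I'll patch those cells as putative recipients, letting each light-evoked response establish that cell's input.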